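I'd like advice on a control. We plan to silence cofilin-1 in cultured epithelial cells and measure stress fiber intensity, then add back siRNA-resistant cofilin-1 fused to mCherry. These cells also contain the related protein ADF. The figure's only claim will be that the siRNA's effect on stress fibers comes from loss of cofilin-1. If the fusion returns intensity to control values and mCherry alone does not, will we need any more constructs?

You are replacing cofilin-1 with cofilin-1, and your claim goes no further. An untagged version becomes necessary when a fusion fails to replace a paralog and you want to conclude that the native protein cannot do so either. Small actin-binding fusions can fail that way despite rescuing their own knockdown. Your figure makes no claim about replacing ADF, and self-rescue with a fusion is enough to show that a phenotype is on-target. Compare control, depleted and rescued cells as planned, and if the fusion reverses the change, attribute it to cofilin-1 loss.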